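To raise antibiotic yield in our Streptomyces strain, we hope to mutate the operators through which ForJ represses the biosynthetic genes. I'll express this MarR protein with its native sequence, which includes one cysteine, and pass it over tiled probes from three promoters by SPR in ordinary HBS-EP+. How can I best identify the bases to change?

Supplement HBS-EP+ with fresh 1 mM DTT, for diluting ForJ as well as for running, from the very first screen. The ordinary buffer lacks reductant, and oxidized ForJ gives strong signals throughout a tiled promoter, leaving you nothing specific to mutate. With DTT, its individual sites become visible.

If you ever see all the probes responding, compare the same preparation with and without DTT before giving up on discrete operators. Align the probes that bind with DTT present, and aim your mutations at the sequence they share.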